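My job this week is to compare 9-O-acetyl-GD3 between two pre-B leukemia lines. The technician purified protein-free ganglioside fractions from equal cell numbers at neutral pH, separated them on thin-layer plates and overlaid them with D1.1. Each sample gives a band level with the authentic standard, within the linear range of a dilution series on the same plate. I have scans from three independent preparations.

The usual approach reads D1.1 signal as ganglioside, which can mislead when proteins are present. In pre-B leukemia lysates the antibody detects many, including probable sialylated nucleolin near 100 kDa, so cell staining is ambiguous too. These plates, however, carry protein-free lipids, and the band migrates with the standard. I can read it as 9-O-acetyl-GD3. I will subtract local background, convert band intensities using the standard curve, divide by the cell equivalents loaded and compare the lines across preparations. No protein controls are needed.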